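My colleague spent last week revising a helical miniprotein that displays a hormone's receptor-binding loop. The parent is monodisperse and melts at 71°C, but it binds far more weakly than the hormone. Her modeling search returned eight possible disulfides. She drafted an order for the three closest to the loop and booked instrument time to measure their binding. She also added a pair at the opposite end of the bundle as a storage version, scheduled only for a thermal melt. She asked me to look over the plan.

The main correction is to put the storage version in the binding experiment, because it could be her best binder. Her plan assumes that a folded protein has nothing to gain from a remote crosslink. Yet neither melting nor size exclusion shows whether the helices hold the loop as the receptor requires. Fastening their distant ends may reposition it, and the improvement can exceed an order of magnitude and outdo crosslinks at the loop itself.

She should check that her remote pair connects the helix entering the loop with the helix leaving it. Two of the other pairs are enough, provided that one lies near the graft junctions and one anchors the loop to the remaining helix.

Every variant should be confirmed as a monomer and run with the parent, first over a broad concentration range and then in twofold steps around its own KD. Affinity and dissociation rate should determine which goes forward, whichever melts highest.

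I would not promise her that the remote pair will win, since the precedent is slim. Finding out costs her no extra instrument time.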